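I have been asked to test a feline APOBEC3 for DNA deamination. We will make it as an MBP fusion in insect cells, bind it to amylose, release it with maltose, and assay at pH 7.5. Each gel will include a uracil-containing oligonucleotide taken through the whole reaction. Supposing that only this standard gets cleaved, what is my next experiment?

Bad glycosylase would be everyone's first guess, but a cleaved standard would clear it. Less obviously, I would have looked for activity only at the end of the purification. A labile protein may fail at any stage, and sampling the last one can't reveal whether it ever worked. Should maltose release be that stage, I would be writing off a real deaminase.

The precedent is GST-tagged human APOBEC3H haplotype I from insect cells, whose activity can disappear entirely on elution from glutathione resin. It is assayed on fresh beads because a silent eluate doesn't establish a silent enzyme. The cause is unknown, and my protein, tag and resin all differ, so this is merely worth checking.

I would capture a new batch and immediately compare washed, suspended amylose beads with their own eluate, using equal protein, 100 nM substrate and two hours at 37°C. If product appears only with beads, and not with catalytic-mutant beads, I will do the remaining assays without eluting.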